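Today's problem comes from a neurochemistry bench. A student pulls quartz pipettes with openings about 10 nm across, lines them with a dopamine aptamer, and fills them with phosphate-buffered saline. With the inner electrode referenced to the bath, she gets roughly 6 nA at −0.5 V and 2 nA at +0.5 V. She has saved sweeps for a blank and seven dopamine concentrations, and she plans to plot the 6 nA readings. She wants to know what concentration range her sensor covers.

Those unequal currents arise because ions must pass through a tapered tip largely filled with negatively charged DNA. One polarity accumulates ions there, and the other depletes them. We call that rectification.

Now add dopamine. This aptamer contracts, packing the same charge into less space. Rectification strengthens, so the big current grows and the small one shrinks. But a tighter layer is also thought to slow ions, which pulls both currents down. At negative bias, then, you have one push up and one push down. At positive bias you have two pushes down. Her planned plot could be flat while the smaller current falls by about a tenth.

So she should read the sensor at +0.5 V. Let's take the work in order.

First, she confirms the branches by computing r = log10(|I(+V)|/|I(−V)|). Two over six gives about −0.5, as expected for a good coating.

Second, she confirms which way her tethered aptamer moves, by molecular dynamics or a quartz crystal microbalance, where rising frequency suggests contraction. An expanding aptamer would raise the small current.

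Third, she checks the fit. Her 5 nm radius is close to the layer thickness. An opening twice as wide could lose the response.

Fourth, she plots (I − I0)/I0 at +0.5 V against concentration, with I0 from the blank. The stretch before the plateau is her working range, and it may end well below the solution dissociation constant.

Fifth, if she models the tip, she uses a charged, permeable layer whose thickness goes from h0 to h, with charge density ρ0·h0/h and diffusivity D0·h/h0. That last scaling is an assumption, so expect only qualitative agreement.

Finally, she checks that r grows more negative, the big current shows little trend, and a scrambled sequence does nothing. The evidence behind this picture is narrow, so compare both polarities whenever you change geometry, salt or surface charge.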